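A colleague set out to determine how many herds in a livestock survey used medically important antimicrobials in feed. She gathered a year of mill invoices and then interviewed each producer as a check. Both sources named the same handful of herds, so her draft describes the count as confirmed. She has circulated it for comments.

The draft should say "at least" that many herds. Premixes sold directly by veterinarians bypass the mill, and producers may omit them in interviews, so both sources can miss the same users. Obtain prescriptions and sales records from every practice serving each herd. Trace each prescription to a mill delivery, a veterinary sale or no purchase. Then count herds with a purchase or reported use in any source, listing unfilled prescriptions separately. Roughly half the users could be missing, although the evidence is too thin to justify simply doubling the count.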